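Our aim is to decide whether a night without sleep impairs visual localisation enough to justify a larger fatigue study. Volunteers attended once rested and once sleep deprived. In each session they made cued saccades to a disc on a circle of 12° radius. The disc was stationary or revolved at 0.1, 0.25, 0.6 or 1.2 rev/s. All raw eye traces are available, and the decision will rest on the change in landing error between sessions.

On a circle this large, the two highest rates correspond to about 45 and 90°/s. Attention can follow such motion, but even rested observers should undershoot by roughly 25% to 40%, with greater scatter. Pooling all rates could therefore turn a change in saccade programming into an apparent localisation deficit.

We will define gain as amplitude divided by radius and require 0.85. The ceiling is −100 ln[(0.85 − 0.39)/0.56], about 20°/s, or 0.26 rev/s after division by 2π × 12. The primary contrast will thus use 0.1 and 0.25 rev/s, each relative to that session's stationary trials.

Since the constants are only starting values, we will refit gain against linear speed in the rested data, with observer random effects, and fix the ceiling before comparing sessions. We will exclude whole speed conditions, never individual saccades for being short.

Direction and amplitude will be analysed separately. Reduced amplitude alone will not count as altered perception, and an effect confined to the faster rates will not justify the larger study.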